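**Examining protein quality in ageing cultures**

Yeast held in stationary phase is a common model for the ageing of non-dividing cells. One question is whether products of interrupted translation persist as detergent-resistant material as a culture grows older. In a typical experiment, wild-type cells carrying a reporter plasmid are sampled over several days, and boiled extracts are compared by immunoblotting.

Choose a reporter that remains abundant without lysines. Removing them lets stalled chains evade Ltn1 and acquire alanine-threonine (CAT) tails, but visible aggregation need not follow. Lysine-free GFP accumulates poorly and, with a rare-arginine-codon stall, reveals no aggregates in plain extracts. Instead, express a tagged, lysine-free Protein A ZZ domain from an mRNA cleaved by a hammerhead ribozyme before any stop codon. This pairing gives conspicuous aggregates, though each part's role is unresolved. Its behaviour in aged cells needs checking, so confirm aggregates in growing cultures and compare stop-terminated controls, with and without lysines, at each age.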